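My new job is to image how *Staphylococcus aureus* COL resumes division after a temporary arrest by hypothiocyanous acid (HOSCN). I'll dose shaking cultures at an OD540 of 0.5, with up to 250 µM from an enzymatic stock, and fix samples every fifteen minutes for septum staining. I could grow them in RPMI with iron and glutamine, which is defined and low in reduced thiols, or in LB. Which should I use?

Light damage is the usual fear in imaging division, but these cells will be fixed before they reach the microscope.

What bothers me is how readily I want to choose from the ingredient lists. That means forecasting a living culture's response from a single side reaction. Swapping media changes many possible reactions at once, along with the physiology of the cells, and the net result can run against the obvious chemistry. With a limited stock, I can't compensate for a bad guess by adding more.

My guess would be that fewer thiols leave more oxidant, making RPMI the better choice. Yet I would end up photographing cells that had never stopped, and might conclude that division comes through an arrest undisturbed.

COL is in fact easier to stall with HOSCN in LB. About 135 µM costs it an hour and 250 µM two hours, after which it grows at its normal rate. In supplemented RPMI, even my top dose causes no notable delay. I couldn't have deduced that, and whether RPMI consumes the oxidant or makes the cells hardier is unsettled.

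So I'll use LB. I'll split three independent cultures, give them 0, 95, 135, 175 and 250 µM freshly assayed HOSCN in equal volumes, and read OD for four hours. I'll also plate before and after treatment, since regrowth of survivors could pass for recovery. For imaging, I'll take an LB dose that gives at least an hour's pause with no fall in counts.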